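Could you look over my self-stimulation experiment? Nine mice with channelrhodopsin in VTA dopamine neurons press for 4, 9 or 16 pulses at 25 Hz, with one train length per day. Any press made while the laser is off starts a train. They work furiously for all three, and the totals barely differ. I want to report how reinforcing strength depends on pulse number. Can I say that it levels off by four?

Not yet, because immediate re-arming may let every train drive top pressing speed. Add an uncued 1 s lockout after train offset, then compare presses, including unrewarded ones, once rates settle. Expect stronger trains to sustain pressing while weaker ones fade.

Labs differ, so pilot 0, 1, 3 and 10 s, then return to 0. Three seconds can suppress mice for every train, yet rats can tolerate 20 s intervals. Also try random ratios of 5–10. These can separate frequencies in rats, though they are unproven for durations and heavier ratios can collapse responding.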